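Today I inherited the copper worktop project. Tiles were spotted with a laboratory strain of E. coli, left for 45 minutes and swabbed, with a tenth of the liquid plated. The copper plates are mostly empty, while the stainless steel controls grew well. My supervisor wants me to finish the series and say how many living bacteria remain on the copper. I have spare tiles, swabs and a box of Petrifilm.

What does an empty plate establish here? It only shows that nothing grew from a tenth of the liquid after copper exposure, rubbing and vortexing. Cells harmed by copper may be finished off by that handling, although they could have recovered if transferred directly to gel. That probably explains why contact counts on copper can run two to three logs above swab counts. My healthy steel controls cannot reveal this, because the methods barely differ there.

I will press hydrated Petrifilm onto half the new tiles of each metal and swab the rest, holding area, timing and incubation constant. All the swab liquid will go onto the same film medium.

Next I will work out mean log10(contact count) − mean log10(swab count) per metal, then subtract the steel value from the copper value to isolate copper's contribution. Where swabs stay blank, using the detection limit gives me a minimum gap.

My supervisor will get contact counts as the fuller measure of recoverable cells, with swab results listed separately. I should describe revival as an inference.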